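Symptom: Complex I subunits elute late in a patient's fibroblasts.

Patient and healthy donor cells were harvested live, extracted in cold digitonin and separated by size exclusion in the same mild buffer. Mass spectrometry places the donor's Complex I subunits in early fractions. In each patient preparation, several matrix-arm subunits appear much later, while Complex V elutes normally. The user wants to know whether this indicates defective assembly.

The likely cause is a real defect in Complex I assembly or stability.

Late elution can mislead when cells are fixed with formaldehyde and then extracted in SDS. Only covalently linked subunits stay together in that procedure, and matrix-facing complexes may acquire too few links. These cells were extracted natively in digitonin, so their profiles do not depend on crosslinking. The donor sample also shows that the preparation preserves the complex.

Proceed with the ordinary analysis.

1. Confirm that protein loads and detergent-to-protein ratios were matched.
2. For each subunit, divide the signal in the assembled region by its total signal, and compare patient with donor across replicates.
3. Estimate the late peaks' sizes using native standards, allowing for bound detergent.
4. Group the shifted subunits by structural module to locate the affected part of the enzyme.

Report impaired assembly or stability, and follow up with an activity assay if function matters. No fixation titration is needed.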